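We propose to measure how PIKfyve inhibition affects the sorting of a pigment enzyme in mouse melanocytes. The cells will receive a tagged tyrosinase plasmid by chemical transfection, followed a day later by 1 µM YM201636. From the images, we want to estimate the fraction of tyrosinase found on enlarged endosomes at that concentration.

Wash the melanocytes at least three times with complete medium before they receive the inhibitor. The reason emerges when we trace the measurement back to the dose.

The fraction on enlarged endosomes depends on the drug in solution. If a proportion p precipitates, the cells experience at most (1 − p) × 1 µM. Informal observations show YM201636 precipitating easily in the company of transfection reagents, so direct addition leaves p uncertain.

Enlarged endosomes cannot establish that p is zero. At p = 0.9, there would still be 100 nM, enough to affect HeLa cells mildly within four hours. We must therefore prepare the cells carefully and look for the solid itself.

Washing works in transfected HeLa cells and is a sensible first approach for melanocytes, although their sensitivity may be different. Wash the controls identically, then apply drug diluted in fresh, reagent-free medium. Search for precipitate under the microscope, using mock-transfected cells in vehicle to identify reagent particles. Calculate the tyrosinase fraction only from cultures that pass this inspection.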